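Soil analysts tend to assume that a well-rinsed sample gives a better number. But washing the salt from density-separated minerals also strips out organic carbon, by different amounts in different soils. The general hazard is that making a sample fit for an instrument can remove some of what it should detect.

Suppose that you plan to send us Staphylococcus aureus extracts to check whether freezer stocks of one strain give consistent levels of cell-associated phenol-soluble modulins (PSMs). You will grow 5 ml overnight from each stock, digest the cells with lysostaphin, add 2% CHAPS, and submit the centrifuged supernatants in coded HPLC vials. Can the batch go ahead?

Here too, waste is removed before measurement, and any analyte accompanying it goes unrecorded. Your debris corresponds to the soil washings, possibly because released proteins or lipids capture PSMs. Expect low values, which could become a misleading baseline for your stocks.

Soil can be analysed unwashed, but our columns need cleared samples, so omit the digestion instead. Intact cells washed in CHAPS yield more PSM than lysed ones, although only one strain supports this. We recommend vortexing whole cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, which recovers PSM well with little column damage. Send the supernatant from a 5-minute spin at 20,000g, marked "surface PSM". We will not report cleared lysates as totals.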